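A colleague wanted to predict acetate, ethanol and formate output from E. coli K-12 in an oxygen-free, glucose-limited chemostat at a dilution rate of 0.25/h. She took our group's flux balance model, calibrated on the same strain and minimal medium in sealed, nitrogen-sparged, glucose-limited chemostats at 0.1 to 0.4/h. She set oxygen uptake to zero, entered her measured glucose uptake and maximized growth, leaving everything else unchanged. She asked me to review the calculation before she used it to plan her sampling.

Her approach is sound, and she should keep the model's parameters.

Closing oxygen uptake causes trouble when a model's ATP maintenance was fitted to aerobic cultures. Total maintenance is J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs. Because J is a fitted residual, it absorbs any overestimate of respiratory ATP production. In E. coli on glucose, it is about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, where it barely depends on growth rate. Aerobic values therefore overcharge fast fermentative growth and must be replaced.

Her model, however, was calibrated in nitrogen-sparged cultures. Those cells were already fermenting, so respiratory ATP never entered the fit. The strain, medium and growth limitation also match, and 0.25/h lies inside the calibrated range. She can finish in the usual way.

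1. Keep the existing NGAM and GAM, with oxygen uptake closed.
2. Confirm that the other allowed uptakes match the medium, and fix glucose uptake at its measured value in mmol/gDW/h.
3. Maximize growth and compare the answer with 0.25/h, since growth equals dilution rate at steady state.
4. Read off the acetate, ethanol and formate fluxes, using flux variability analysis to see whether equally good solutions give different rates.
5. Repeat at the upper and lower ends of the uncertainty in glucose uptake, and report the resulting ranges.
6. Multiply each flux by biomass concentration and divide by dilution rate to estimate the concentrations her assays must cover, remembering that sparging can strip some ethanol.

Maintenance results are mixed across laboratories, so the round figures above may not hold everywhere. She should check her own predictions against the first steady-state samples, but she has no reason to refit before going ahead.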